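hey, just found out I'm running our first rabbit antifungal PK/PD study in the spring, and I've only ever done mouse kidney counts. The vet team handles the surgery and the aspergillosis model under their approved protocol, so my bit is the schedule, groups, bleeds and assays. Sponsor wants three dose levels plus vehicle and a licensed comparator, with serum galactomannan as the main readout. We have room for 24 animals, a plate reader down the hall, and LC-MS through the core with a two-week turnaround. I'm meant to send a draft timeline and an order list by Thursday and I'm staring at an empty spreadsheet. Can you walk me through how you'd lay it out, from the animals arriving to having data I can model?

I'd use five rabbits per dose level, five on vehicle and four on comparator, run as two cohorts of twelve with every group in each. Allow about twelve weeks. Spread the doses roughly threefold apart, and warn the sponsor that these numbers suit exposure-response modeling better than pairwise comparisons.

Give each cohort a week or two to acclimatize, then a week for catheters, recovery and starting immunosuppression, as the vets' protocol dictates. Call inoculation day 0. Typically, dosing starts at 24 hours and runs to about day 12. Starting cohort two three weeks later puts the last necropsy around week 8, leaving two weeks for LC-MS and two for modeling.

Screen galactomannan before catheter surgery and again on day -1, reading the results before you randomize. Some uninfected rabbits run persistently high and would look like treatment failures. Set a cutoff beforehand, starting from an index of 0.5, confirm positives on a fresh bleed, and replace those that stay positive. Arrange a few reserves with the vets, but your colony may be unaffected, so see cohort one's results before buying many.

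Then collect galactomannan serum before the first dose, every other day and at euthanasia, and batch these. For PK, sample around day 5, before you lose many animals, at predose and 0.5, 1, 2, 4, 8 and 24 hours, adjusting for half-life. Add a few first-dose samples and later troughs. At 1 mL per galactomannan bleed and 0.5 mL per PK bleed, you'll take about 16 mL per rabbit, so clear that with the vets, including their own monitoring bleeds. Avoid sampling through the dosing lumen. At necropsy, record lung weights, infarct scores and colony counts.

Order five or six Platelia Aspergillus kits from one lot (on site before the rabbits arrive), serum and EDTA tubes, cryovials, filter tips, catheter supplies, culture plates, comparator, and study drug with 25% extra. The core will need reference compound, internal standard and blank rabbit plasma, so book method development now. Check for a suitable heat block, a plate washer and 450/620 nm filters. The kit uses 300 microliters of serum, and high samples need diluting.

Make your spreadsheet one row per sample, with animal, weight, dose, actual dose and bleed times, and result. Ask the sponsor today for any rabbit PK and the drug class, because echinocandin-like drugs can work without lowering galactomannan, and you'd then need another primary endpoint.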